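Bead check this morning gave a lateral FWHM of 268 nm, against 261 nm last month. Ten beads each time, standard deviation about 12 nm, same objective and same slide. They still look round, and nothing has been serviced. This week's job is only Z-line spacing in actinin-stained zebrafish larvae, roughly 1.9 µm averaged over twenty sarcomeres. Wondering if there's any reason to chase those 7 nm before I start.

No, go ahead and image. With a standard deviation of 12 nm and ten beads per session, the standard error of the difference is about 5.4 nm. Your 7 nm is only 1.3 times that, well within ordinary sampling scatter, and the beads are still round.

Even a real change of that size wouldn't affect this job. Z-lines 1.9 µm apart are separated by about seven times your FWHM, and slight symmetric broadening doesn't move their centers.

What matters more is having the right pixel size and choosing straight myofibrils that lie flat in the image plane. Measure from the first Z-line to the twenty-first and divide by twenty.

Log today's value and keep your usual schedule. I would only investigate if it kept climbing over several checks, jumped by more than about 10%, or the beads turned asymmetric, and I would start by cleaning the objective.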